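Why might an enzyme seem to dislike cellulose? One that cuts and rejoins sugar chains can appear far less active on paper than on dissolved substrates, probably because it sticks to the fibres and reaches few chains. Plenty of albumin relieves the effect. More generally, protein that meets fibres may cease to be available for measurement.

**Worked case**

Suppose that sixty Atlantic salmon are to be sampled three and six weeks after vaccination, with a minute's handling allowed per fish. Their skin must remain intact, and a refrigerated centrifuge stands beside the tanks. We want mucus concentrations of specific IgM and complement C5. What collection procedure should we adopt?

Sparing the skin means soaking up the mucus, and any fibrous collector offers abundant surface on which proteins can lodge. The collector takes the place of the paper, and IgM or C5 that of the enzyme. Retained protein never reaches the assay, so weak responders may be scored as negative.

Albumin is not an established remedy here. Instead, choose a material for each analyte. The sparse evidence indicates that medical wipes spare IgM but lose C5, gauze spares C5 but loses IgM, and cotton loses both. Scrape about twenty spare fish and split each sample among 0.45 µm filter tubes, one per material and one without absorbent, using 300 µL each. Spin at 13,000 × g for ten minutes at 4°C. For each protein, adopt the material whose filtrate best matches the control across weak and strong samples.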